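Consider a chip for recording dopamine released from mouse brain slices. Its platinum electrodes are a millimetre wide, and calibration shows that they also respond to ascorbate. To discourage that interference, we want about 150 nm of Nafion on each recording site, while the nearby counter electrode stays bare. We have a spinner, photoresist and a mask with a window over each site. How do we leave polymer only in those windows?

Make the resist 15–20 µm thick, about a hundred times the film you want, and lift the Nafion off with that. Many of you would have picked a tenfold margin. But divide 150 nm by the solids volume fraction, about 0.003, and you find yourself handling 50 µm of liquid. Think of a falling tide. High walls surface early and leave separate pools. Low ones surface late, when the polymer may already be one sheet that can pull your pads away.

With the deep wells ready, dilute one part 5% Nafion with five parts isopropanol. Spin at 750–1000 rpm for 3–10 seconds, then cure in a convection oven for 20 minutes at 120 °C. Work out the stripping conditions on a scrap chip, and inspect its smallest pads for thickness, rims, loss and bridging. If they bridge, first deposit less.

The tide picture is only a likely explanation, and the practice comes from a single laboratory making features of a millimetre or more. If you shrink the sites, test them again.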